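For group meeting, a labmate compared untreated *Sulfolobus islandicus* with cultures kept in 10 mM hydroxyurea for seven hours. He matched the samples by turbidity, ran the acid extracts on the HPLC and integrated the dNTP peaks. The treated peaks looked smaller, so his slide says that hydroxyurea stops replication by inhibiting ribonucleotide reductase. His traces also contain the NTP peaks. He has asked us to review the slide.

The slide's conclusion is premature. This exposure can kill a substantial share of *Sulfolobus* cells, which still scatter light after losing their contents. He should integrate the NTP peaks, since a parallel decline would point toward general nucleotide loss.

Next, he should repeat with shorter and weaker exposures, recording viability, intact cell numbers and DNA content. Provided that summed NTPs follow intact cell number, the appropriate fold change for each dNTP is (dNTP/ΣNTP after treatment) ÷ (dNTP/ΣNTP in controls). Should NTPs per intact cell change, he must use dNTPs per intact cell instead. An NTP increase alone would pull every ratio down. Absolute values belong on the slide too.

If the class II reductase escapes inhibition, slower replication should leave precursors unspent. That could mean roughly two- to threefold higher ratios for dATP, dGTP and dTTP, even with dCTP down by as much as half. His claim would need several pools to remain clearly depleted after correction. Support for the accumulation pattern is limited and laboratories differ, so his repeat must establish whether it holds in this strain.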